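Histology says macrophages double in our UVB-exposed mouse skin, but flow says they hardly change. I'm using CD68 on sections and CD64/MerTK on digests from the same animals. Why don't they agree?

My first suspect is how the flow result is expressed. Sections give cells per area, whereas flow is often reported as a percentage of CD45+ cells. UVB brings in neutrophils and monocytes, so macrophages can double while their share stays flat. Recalculate as cells per square centimetre if you have total counts, and next time digest a fixed area and add counting beads. Avoid normalising to weight, because oedema increases it.

If you already have absolute counts, the likeliest explanation is that the markers capture different cells. CD68 also labels monocytes and some dendritic cells, while newly recruited monocytes have little MerTK and fall outside your gate. In inflamed skin, Ly6G+ cells can also carry CD68 and F4/80 and look mononuclear, so they may be passing for macrophages on your sections. In your existing files, look for an expanded CD64 negative to intermediate, MerTK negative population, ideally checking Ly6C and Ly6G too.

Third, recovery may be poorer from irradiated skin, with activated macrophages dying or staying in undigested tissue. Compare viability between groups, check that your scatter gate includes large cells, and stain the leftover tissue for CD68. If plenty remain, mince more finely and optimise the collagenase step. Enzymes, particularly dispase, can also strip surface markers, which you can test by putting peritoneal macrophages through your digest.

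Finally, histology can overstate the change if you're measuring stained area, because activated macrophages enlarge and make more CD68. Count nucleated positive cells blind, per millimetre of skin length and through the same layers you digest.

I'd reanalyse the flow files and recount a few slides first, co-staining spare sections for CD68 and Ly6G (clone 1A8, since Gr-1 also binds Ly6C), as none of this needs more mice. On the next run, add intracellular CD68, Ly6C and Ly6G alongside the beads. If CD68+ cells double but CD64+ MerTK+ cells don't, the difference is cell definition, and you can see what the extra cells are. If neither rises despite a solid histology count, suspect recovery. In that case, rely on sections co-stained for CD68, Ly6G and either CD64 or F4/80 for numbers, excluding Ly6G+ cells, and use flow for phenotype.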